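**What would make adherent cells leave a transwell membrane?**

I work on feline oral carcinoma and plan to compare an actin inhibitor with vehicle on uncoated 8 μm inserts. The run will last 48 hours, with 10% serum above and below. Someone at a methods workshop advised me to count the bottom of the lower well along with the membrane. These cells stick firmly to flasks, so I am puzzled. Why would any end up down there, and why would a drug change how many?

**Best answer**

Cells hold on through focal adhesions linked to the cytoskeleton. Disrupting actin fibers, vimentin networks and those adhesions weakens the hold, so more of the cells that have crossed fall off.

Human carcinoma cells drop into the lower well during one- to three-day assays with serum on both sides. Latrunculin B in the lower chamber raises the number on the floor, and it can do so while the underside count stays flat. You could therefore call an active drug inactive. Weaker anchoring need not be the whole explanation for a higher floor count, because a treatment may also increase crossing, or survival and growth after landing.

Whether feline cells behave alike is unsettled, but the extra count is cheap and finds settled cells whichever process put them there. Keep the plate when you stain your inserts. Remove the medium, fix the floor with 70% ethanol, wash twice with PBS and count eight random fields at 100×. Report floor and underside for inhibitor and vehicle across three independent experiments.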